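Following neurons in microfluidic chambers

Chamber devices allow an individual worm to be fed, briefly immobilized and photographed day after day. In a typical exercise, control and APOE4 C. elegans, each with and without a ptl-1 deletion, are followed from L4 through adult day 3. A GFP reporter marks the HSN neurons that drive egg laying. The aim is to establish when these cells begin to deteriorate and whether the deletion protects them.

Track the route from soma to vulval muscles, supplying FUdR from mid-to-late L4 to prevent distortion by internal larvae. At each age, calculate the fraction of axons with extra right-angle bends, atypical diagonals or anterior hooks. Although these resemble pathfinding mistakes, they accumulate in adults. Soma measurements mislead because the deletion alone makes cells look larger and dimmer. Log blebbing, beading and disappearance separately, confirming loss without relying on GFP. Evidence for this approach is limited, so verify that each score orders the genotypes as internal hatching does in fertile siblings.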